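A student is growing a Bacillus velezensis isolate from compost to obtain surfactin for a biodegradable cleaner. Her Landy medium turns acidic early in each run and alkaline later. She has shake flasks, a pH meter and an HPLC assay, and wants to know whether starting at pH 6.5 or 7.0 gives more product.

**1. What is the usual approach, and its flaw?**
Matching buffers by pKa puts MES in the lower-pH flasks. At 100 mM, MES can cut B. subtilis lipopeptide titers severalfold, so low pH looks falsely poor.

**2. What should she do instead?**
She should use 100 mM MOPS alone, tolerate slightly more drift, and sample twice daily for at least 72 hours, since surfactin can accumulate after hour 48.

**3. Will her species respond likewise?**
That is uncertain because the evidence is narrow. She should compare both buffers at pH 6.5.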